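Set an input by whatever reacts first, and everything with a higher threshold will look inert. I'd like you to see how this catches people who study hearing. In brain slices, they turn down the stimulating current to avoid network bursts, which a few excitable neurons probably ignite. Many cells that stronger input would drive directly then stay quiet and are left off the map.

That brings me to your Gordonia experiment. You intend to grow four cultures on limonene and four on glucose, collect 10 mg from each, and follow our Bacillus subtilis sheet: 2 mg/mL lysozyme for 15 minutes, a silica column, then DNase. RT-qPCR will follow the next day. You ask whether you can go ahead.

The sheet's dose was fixed on an organism that reacts early, so it tells us little about one that reacts late. Your lysozyme is the lowered current, and your cells are the quiet neurons. You would probably recover next to no RNA, and come away believing that their envelope defeats the enzyme.

Change that step before you start. Gordonia is known to open reliably in 40 mg/mL lysozyme, given a full hour at 37 °C. Use 100 µL per drained pellet. The physiologists must add something to make strong input usable, but you need no additive, not even detergent. Don't switch to steel beads or TRIzol, both of which mostly fail here. Carry on with your column and DNase as planned.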